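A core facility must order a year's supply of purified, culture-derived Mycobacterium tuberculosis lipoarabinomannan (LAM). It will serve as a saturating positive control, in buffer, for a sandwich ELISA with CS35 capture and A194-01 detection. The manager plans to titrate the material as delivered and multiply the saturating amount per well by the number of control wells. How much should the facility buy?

A quick calculation from untreated LAM would overstate the need, since deacylated LAM saturates this assay at about an eighth to a tenth of the concentration.

Question 1. Which titration should the order rest on?

Use one from LAM exposed to 0.25 N NaOH, then neutralized and desalted. Two hours at 37 °C is a reasonable first attempt. Titrate it by antibody capture beside a mock-treated portion matched for recovered carbohydrate.

Question 2. Could the manager save antibody by checking the treatment on LAM-coated polystyrene?

No. Deacylation makes the CS35 signal fall steeply in that format, so she would reject a step that benefits her actual assay.

Question 3. How is the order calculated?

The mass required equals the treated LAM's saturating concentration, times the volume per well, times the number of wells, divided by the fraction recovered after treatment. She should order that mass plus her usual reserve, and deacylate it before preparing the controls.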